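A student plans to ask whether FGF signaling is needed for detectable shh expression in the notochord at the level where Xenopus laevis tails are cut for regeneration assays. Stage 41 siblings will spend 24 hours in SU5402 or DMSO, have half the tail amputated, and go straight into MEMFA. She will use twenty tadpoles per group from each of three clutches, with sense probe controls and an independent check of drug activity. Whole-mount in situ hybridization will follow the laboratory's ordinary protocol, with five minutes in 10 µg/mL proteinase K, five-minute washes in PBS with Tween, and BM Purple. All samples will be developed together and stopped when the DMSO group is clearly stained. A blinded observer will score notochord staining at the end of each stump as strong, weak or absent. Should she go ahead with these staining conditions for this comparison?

By the time these tadpoles are fixed, the notochord is a rod of vacuolated cells inside a tough collagenous sheath. A brief proteinase K treatment suited to younger embryos may not open that sheath, so an intact notochord can look negative even when it contains the transcript. That would be a serious worry if the student needed to read expression along the whole tail.

Notice, however, the order of her steps and where she looks. She amputates and fixes immediately, leaving the notochord open at the cut with no time for wound epidermis to cover it. She then scores that very end. Probe and antibody can enter through the exposed face, so five minutes of digestion does not have to get them through the sheath. Staining may fade farther forward, but that region is outside her question. Harsher digestion would risk damaging the edge she needs.

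Could the cut itself mislead her? There is essentially no time for injury to induce new transcription, so the signal should represent expression before amputation. Cut surfaces and the notochord interior can trap reagents, particularly with short washes, but the sense controls have the same wound and receive the same washes. They should reveal that background. The neighboring floor plate also expresses shh, but it is a thin strip above the much wider notochord and should be distinguishable in side view.

Next, consider the color reaction. Developing everything together and stopping when the DMSO group is clearly stained gives both groups the same opportunity to produce signal. It also shows that the protocol works in this tissue, since a general failure would leave the controls blank too. A faint treated signal might score as absent, but she is asking about detectable expression, and her three categories suit that claim. The independent activity check guards against a false negative from inactive SU5402, while blinding and three clutches guard against scorer bias and a peculiar batch of siblings.

She should go ahead with the staining conditions as written. We can be fairly confident that they suit this comparison, because the place she scores is the place her cut has made accessible.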